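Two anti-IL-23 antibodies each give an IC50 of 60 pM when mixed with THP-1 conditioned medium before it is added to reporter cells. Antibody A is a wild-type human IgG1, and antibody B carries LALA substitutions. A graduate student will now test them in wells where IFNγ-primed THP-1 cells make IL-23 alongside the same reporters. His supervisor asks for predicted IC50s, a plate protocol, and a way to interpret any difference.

**1. What should he predict, and why?**

He should predict about 60 pM for A and about 600 pM for B, allowing 300-1,200 pM. It is tempting to leave B at 60 pM and credit A with a gain from binding CD64. However, the baseline was measured after antibody had time to bind. Both antibodies must now compete with nearby receptors for newly secreted IL-23 over many hours. Capture at the producer's surface appears to compensate for this in A, whereas B has no such help.

A may also have little room to improve. Occupying half the cytokine takes bivalent IgG at no less than a quarter of the cytokine's molar concentration.

**2. How should he run the plates?**

He should make twelve threefold dilutions from 120 nM, which is 100 times his highest prediction. After overnight priming with 10 ng/mL IFNγ, he verifies CD64 expression and combines 250,000 THP-1 cells with 20,000 reporters per well of a 96-well plate. Antibody goes in with 8 µg/mL R848. He reads at the peak established beforehand without antibody, usually near 16 hours.

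He then fits four-parameter curves, verifies upper and lower plateaus, and averages log IC50s from independent runs. His report gives each IC50 divided by its baseline, as well as the B-to-A ratio.

**3. How can he tell what caused a gap?**

He should test A with LALA and B with a wild-type Fc. The ranking should reverse in co-culture while premixed potencies stay put. IL-23 transcript measurements check whether production changed. If CD64 is responsible, blocking it should make A behave more like B.

These checks matter because the mechanism remains an inference from one cytokine and one producer line. He should not expect A's advantage with producers lacking Fc receptors. Competing human IgG may reduce it, and it establishes no benefit for patients.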